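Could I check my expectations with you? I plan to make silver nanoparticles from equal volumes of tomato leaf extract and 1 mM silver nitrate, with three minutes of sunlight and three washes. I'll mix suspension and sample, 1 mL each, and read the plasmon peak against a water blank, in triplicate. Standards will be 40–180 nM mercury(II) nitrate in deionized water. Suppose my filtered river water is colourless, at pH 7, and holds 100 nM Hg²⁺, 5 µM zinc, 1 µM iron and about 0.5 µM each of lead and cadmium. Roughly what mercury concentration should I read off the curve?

If the result were wrong despite tidy triplicates and a straight calibration, the likely culprit would be the change from deionized water to river water, which neither check tests.

The other metals are one candidate, since together they outnumber mercury seventyfold. However, mercury damps the plasmon by oxidising silver and forming an amalgam. Zinc, lead and cadmium cannot oxidise silver this way, and a few micromolar is unlikely to aggregate extract-coated particles. Iron(III) is an oxidant, but at pH 7 it is largely hydrolysed or complexed, so it should contribute little.

The unlisted matrix is less certain. Organic matter could bind mercury and lower the reading, while hardness could aggregate particles and raise it. Colourless water makes heavy humic interference less likely, and the coating gives some protection against salts. Still, so little mercury produces a small signal, so even a percent-level absorbance shift could matter. Nothing stated establishes such a shift, and standard additions with a mercury-stripped river blank would check for it.

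For the composition given, and provided the standards resolve clearly, the expected reading is roughly 100 nM. Samples and standards undergo the same twofold dilution, so no correction is needed.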